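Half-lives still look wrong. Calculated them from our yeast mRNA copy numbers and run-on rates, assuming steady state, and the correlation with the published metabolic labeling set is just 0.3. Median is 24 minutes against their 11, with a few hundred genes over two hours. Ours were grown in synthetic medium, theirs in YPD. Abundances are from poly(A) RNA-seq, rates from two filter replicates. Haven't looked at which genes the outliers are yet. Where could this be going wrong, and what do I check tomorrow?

My best bet is a scaling error plus noisy low rates. Scaling would shift the median but leave the correlation alone, and 0.3 is common between published half-life sets. Tomorrow, check these in order:

- Plot half-life against run-on signal. If the long-lived genes sit near background or disagree between filters, drop them and recompute a Spearman correlation.
- Check that you used ln(2) times copies divided by rate, then your assumed mRNAs per cell and rate calibration. After genomic DNA normalization, don't divide by length.
- Plot z-scored log rates and matching Pol II ChIP against ORF length. Filter run-ons can underestimate long genes' rates, inflating their half-lives. If yours fall more steeply than ChIP, subtract the difference between the lowess curves, fitted separately for each probe design, and back-transform.
- Compare growth corrections. Rate divided by abundance gives decay plus dilution, and subtracting dilution makes long half-lives unstable.
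- Look at outlier identities. Amino acid biosynthesis or ribosomal genes suggest the medium.

If nothing emerges, compare your abundances with rRNA-depleted data for poly(A) bias, then measure a dozen half-lives by thiouracil labeling in your medium.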